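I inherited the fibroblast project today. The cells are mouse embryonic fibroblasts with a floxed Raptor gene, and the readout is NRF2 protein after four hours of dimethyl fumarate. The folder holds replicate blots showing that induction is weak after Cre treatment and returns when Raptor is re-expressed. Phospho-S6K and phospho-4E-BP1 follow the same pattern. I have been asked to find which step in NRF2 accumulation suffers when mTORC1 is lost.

Is the target secure enough for me to start on mechanism? The trouble comes when the attribution rests on PP242 and an appeal to NRF2's short life. That compound can suppress induction in HEK293T cells where Torin1, rapamycin and starvation fail to, which suggests another target. Reports are few and conflicting, so anyone relying on it should check their own cells. Here, though, the defect comes from a gene deletion and is rescued by restoring the gene. No kinase inhibitor is involved, so I will proceed normally.

I will give control, deleted and rescued cells either solvent or 10 μM MG-132 for four hours, all at the same oxygen level. For each, I will take loading-corrected NRF2 with MG-132 minus the solvent value, then compare those gains across independent repeats.

If the deleted cells gain less and the rescued cells recover, I will pursue synthesis, starting with qPCR and metabolic labeling. If all three gain equally, reduced synthesis is unlikely, and I will examine how well dimethyl fumarate stabilizes the protein.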